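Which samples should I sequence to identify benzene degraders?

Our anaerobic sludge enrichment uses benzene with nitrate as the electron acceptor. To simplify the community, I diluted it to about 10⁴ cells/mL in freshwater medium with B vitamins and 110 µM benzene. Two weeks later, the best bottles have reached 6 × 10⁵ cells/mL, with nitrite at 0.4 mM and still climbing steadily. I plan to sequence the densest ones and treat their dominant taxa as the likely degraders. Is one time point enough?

Sequencing now would probably identify the organisms that grow before benzene degradation starts. Following a large dilution, they can multiply and release considerable nitrite while leaving benzene alone. Your steady climb suggests little or none has been consumed, so do not translate it into benzene equivalents.

Let direct measurements choose the samples. Follow benzene by gas chromatography across many bottles, with uninoculated, benzene-free and vitamin-free controls. Vitamins seem to support the early growth, but that is an inference from timing which your controls should test.

Measure nitrate as well. Initially, expect about one nitrite for each nitrate lost. When nitrite starts lagging, check that benzene is falling. Harvest before benzene loss, midway through it and near depletion, judging each bottle separately because their schedules can differ widely.

For each taxon, multiply its copy-number-corrected 16S fraction by the total cell count. Your candidates are those that increase as benzene disappears and fail to do so without it. Peptococcaceae may be among them. Density cannot make this selection for you, since a crowded bottle may have degraded nothing.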